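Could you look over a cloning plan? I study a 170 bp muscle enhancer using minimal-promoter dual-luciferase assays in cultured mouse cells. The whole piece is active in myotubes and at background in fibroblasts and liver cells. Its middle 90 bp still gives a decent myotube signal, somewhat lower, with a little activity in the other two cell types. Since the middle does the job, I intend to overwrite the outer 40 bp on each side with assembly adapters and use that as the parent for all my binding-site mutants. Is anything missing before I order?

The new signal in fibroblasts and liver cells is what catches my eye. Your short piece has lost specificity, so its myotube signal may come from general activity that the complete enhancer regulates differently. Adapters also create spacing and junctions that your deletion never tested. The same 90 bp could be silent between them, leaving every mutant uninterpretable. I would hold the order and work as follows.

1. Keep the 170 bp piece as your standard unless a shorter one proves equally selective. Retain some sequence outside the conserved region, since alignments can miss working edges.

2. Build the decisive set: left, right and double deletions, plus left, right and double replacements that keep the total at 170 bp. Use the same vector position throughout.

3. Transfect all three cell types. Divide firefly by Renilla, then by that ratio for the promoter-only vector, and keep each cell type's result separate. Assay the middle piece backward too, because failure on inversion is further evidence against treating it as the enhancer in miniature.

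4. If a replacement is silent where the deletion works, try an unrelated filler and native pieces of intermediate length, which may be weaker than shorter ones. An accidental repressor site becomes less likely if each side silences separately. Confirm with independent plasmid preparations and transfections, checking for healthy Renilla readings and running the standard alongside.

5. Assay each half of the middle, then mutate it in blocks. Watch for increases as well as losses, since one part may restrain another.

6. Rebuild informative mutations with the native ends present, and state the construct behind every claim of necessity or sufficiency.

Evidence for this sort of disagreement is narrow, so I cannot give you odds, and plasmids will not settle what the chromosome does. Use the adapter version as your parent only if it matches the standard in strength and selectivity.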